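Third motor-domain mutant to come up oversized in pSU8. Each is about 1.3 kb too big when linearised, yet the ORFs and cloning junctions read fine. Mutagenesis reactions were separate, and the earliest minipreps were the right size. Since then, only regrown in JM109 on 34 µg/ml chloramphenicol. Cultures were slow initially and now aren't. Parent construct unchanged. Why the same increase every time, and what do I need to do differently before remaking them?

Your chloramphenicol has most likely selected plasmids that picked up IS10 from JM109. It is 1.3 kb long and can insert between the cat promoter and coding sequence of pSU8, so independent events give the same increase with the ORF intact. The mutants probably burden the cells or destabilise the plasmid in a way the parent doesn't, making 34 µg/ml hard to tolerate. IS10's outward-facing promoter likely boosts resistance, so those cells take over and the cultures speed up.

The alternative is toxicity of the mutant proteins, relieved by an insertion that disrupts their promoter or lowers copy number (IS2 is also about 1.3 kb). Your ORF and junction reads could miss any of these.

Before remaking anything, get whole-plasmid sequences of all three and the parent, and identify the extra DNA with ISfinder. Restriction mapping against the parent will also locate it. IS10 about 50 bp ahead of cat points to the antibiotic, while an insertion ahead of your gene points to toxicity.

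You may not need new mutagenesis. Retransform the earliest correctly sized minipreps and use about 10 µg/ml chloramphenicol in both plates and broth, checking that this suppresses untransformed JM109. Grow at 30 °C with 0.5 to 1% glucose and no IPTG, assuming expression is from the vector's lac promoter. JM109 carries lacIq on its F′, which can be lost, so prepare cells from a colony grown on minimal medium with thiamine. Pick small colonies, freeze stocks from the first culture and avoid serial regrowth. The lower dose only reduces the risk, so check each prep's backbone size by digestion, and distrust any culture that suddenly improves.

If insertions recur, move the mutants under a tighter promoter, such as the arabinose promoter with glucose repression. An IS-free host such as MDS42 also helps, though it won't prevent escape by point mutation.

Repeat any assays done with the oversized plasmids, using fresh transformants and checking protein levels, because an apparently inactive mutant may simply not have been expressed.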